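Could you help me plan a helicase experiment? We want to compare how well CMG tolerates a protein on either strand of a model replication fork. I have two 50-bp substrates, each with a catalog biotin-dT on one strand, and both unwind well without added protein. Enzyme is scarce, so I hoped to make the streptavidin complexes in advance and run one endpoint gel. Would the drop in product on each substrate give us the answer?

Please keep the DNA bare until CMG is on it. A ready-made complex on a fork this small can cut unwinding by something like half, apparently because the helicase has trouble loading. You could then score a harmless lagging-strand protein as a partial barrier.

Begin with two pilots that use no enzyme. Find by gel shift how much traptavidin saturates your forks and how quickly, trying 5–10 minutes initially. Then hold the complexes with excess biotin for 10 minutes at 30°C and see whether the shift persists. Use annealed forks, because single strands conceal the weakness of this attachment. I suggest traptavidin because streptavidin falls off ordinary biotin-dT in duplexes, mimicking displacement. If retention is poor, move to a PEG4 linker.

For the main experiment, label whichever strand bears the biotin and proceed in this order.

1. Combine roughly 5 nM fork, 50 nM CMG and 0.1 mM ATPγS, and leave them at 37°C for two hours.
2. Introduce traptavidin at the dose and for the time your pilot established.
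3. Bring ATP to about 2.5 mM, adding excess biotin simultaneously, and react for 10 minutes at 30°C.
4. Add stop buffer with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor to keep DNA from sticking in the wells.
5. Resolve the products on a native gel, with no heating step.

Spend some enzyme on traptavidin-first and traptavidin-free tubes. Early binding is not harmful on every substrate, and inhibition unique to that order is your evidence for a loading problem. Also omit biotin from one duplicate, since an unchanged shifted fraction shows that the protein bound before unwinding.

Expect strong inhibition on the leading strand. On the lagging strand, look for product that still carries traptavidin. Any lingering inhibition calls for single-turnover kinetics and a melting comparison, because a protein can also slow CMG by stabilizing the duplex.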